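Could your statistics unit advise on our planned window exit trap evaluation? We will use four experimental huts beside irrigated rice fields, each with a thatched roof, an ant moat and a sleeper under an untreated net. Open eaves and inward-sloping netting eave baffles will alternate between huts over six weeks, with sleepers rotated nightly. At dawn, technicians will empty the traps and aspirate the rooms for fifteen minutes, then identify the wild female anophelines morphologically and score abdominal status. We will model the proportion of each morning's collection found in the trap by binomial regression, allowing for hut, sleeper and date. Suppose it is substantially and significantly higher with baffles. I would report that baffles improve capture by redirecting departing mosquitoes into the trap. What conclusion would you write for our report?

The proportion you will model describes mosquitoes still present at dawn, so its meaning depends on who entered and who escaped uncounted. Differences among huts, sleepers and nights are covered by your rotation and model. The moats limit scavenging, and untreated nets remove insecticide irritancy as an explanation. Thatch will hide some resting females and inflate the trap's share, but it should do so similarly under both arrangements.

Escape through open eaves does not by itself undermine your reading. If baffles merely held departing mosquitoes in the room, the trapped proportion would fall. A rise is what you would expect if those mosquitoes went to the window instead.

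However, the eaves are also the entrance, and baffles may reduce entry or admit a different mixture of mosquitoes. As a rough illustration, suppose an open hut yields 30 females in the trap and 30 in the room. A baffled hut yielding 70 and 30 gives 70% trapped, as does one yielding 21 and 9. The first looks like redirection and better capture, while in the second the trap catches fewer mosquitoes than before. Your regression would estimate the same effect for both. Some obstruction of entry is quite plausible with netting narrowing the gap, though results are mixed on whether baffles raise the trapped proportion without increasing the catch. A large change in the mixture seems less likely, and your identifications and abdominal scores would partly reveal it.

I would add one analysis, modelling the nightly trap and room counts with the same adjustments, which needs no further fieldwork. For the report I would write: “Baffles increased the proportion of recovered female anophelines found in the exit trap. This is consistent with redirection of departing mosquitoes, although entry and eave escape were not measured.” If trap counts also rise while room counts hold roughly steady, you can add that baffles improved capture, probably by redirection. I think that mechanism is plausible, but I am confident that claiming improved capture from the proportion alone risks recommending a device that catches no more mosquitoes.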